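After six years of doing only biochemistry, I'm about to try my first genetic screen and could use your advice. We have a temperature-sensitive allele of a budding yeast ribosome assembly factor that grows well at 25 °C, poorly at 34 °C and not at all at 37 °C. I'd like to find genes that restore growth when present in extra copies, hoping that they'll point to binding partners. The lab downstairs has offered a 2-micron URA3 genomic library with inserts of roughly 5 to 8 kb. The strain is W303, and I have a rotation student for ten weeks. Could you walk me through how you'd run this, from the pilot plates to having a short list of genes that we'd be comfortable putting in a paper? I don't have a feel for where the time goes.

I'd select at the lowest temperature that cleanly stops growth, probably 35 to 36 °C, since 37 °C may yield only your own gene. Spend two weeks piloting empty vector and the wild-type gene on SC-Ura at 34 to 37 °C, at screening density, checking reversion and transformation efficiency. Ask whether the library needs amplifying.

In weeks three and four, collect 30,000 to 50,000 lithium acetate transformants, over tenfold coverage. Allow overnight recovery at 25 °C before shifting, keep one dilution there for counting, and pick colonies over days three to six.

The time goes into weeks five to seven. Restreak, and keep isolates that lose rescue after plasmid loss on 5-FOA at 25 °C. Use PCR to set aside clones of your own gene, recover the rest through E. coli, and retransform the fresh mutant. Sequence both insert ends and group overlapping clones. If a gene runs into the vector, translate across the junction and treat it as a mutant allele, even if nearly complete.

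Each insert carries about three genes, so spend the remaining weeks subcloning from the best few loci. Test each gene full length and untagged, with its own promoter and 3′ UTR, beside the library plasmid. A tail from the vector or a C-terminal tag can make a protein suppress when extra wild type doesn't. For publication, show single-gene rescue in three independent transformants beside both controls, ideally with improved polysome profiles or pre-rRNA processing, which will probably outlast the rotation.

W303 carries ssd1-d, so SSD1 may turn up as a general suppressor. Testing hits against an unrelated ts mutant helps spot those, and your co-IPs can establish which of the others bind.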